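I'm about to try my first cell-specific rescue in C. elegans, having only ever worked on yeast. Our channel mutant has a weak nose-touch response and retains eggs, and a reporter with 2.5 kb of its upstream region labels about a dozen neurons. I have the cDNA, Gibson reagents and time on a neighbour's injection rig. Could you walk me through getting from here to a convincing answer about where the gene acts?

First establish that the 2.5 kb promoter driving your cDNA rescues both defects. Assemble promoter, cDNA, SL2::GFP and the unc-54 3' UTR, then inject about 25 young adult mutants at 10 to 20 ng/µl, with a co-injection marker and carrier DNA to 100 ng/µl. Practise on wild types first. Single out marked F1s and keep three independent transmitting lines.

Score nose touch and retained eggs blind in staged adults, using siblings that lost the array as controls. If rescue fails, vary the dose or try genomic DNA.

Next, identify the labelled neurons, with NeuroPAL if needed, and swap in narrower promoters. ASH, FLP and OLQ are candidates for touch, and HSN for laying. Rescue with two promoters overlapping in one cell type, plus a cell-specific knockout reproducing the defect, is convincing.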